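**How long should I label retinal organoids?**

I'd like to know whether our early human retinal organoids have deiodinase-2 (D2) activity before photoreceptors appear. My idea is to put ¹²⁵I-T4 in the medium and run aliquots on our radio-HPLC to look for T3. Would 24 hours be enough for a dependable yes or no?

A full day can still give you a false no. That happens in cerebral organoids, specifically day-20 ones made from male iPSCs with one protocol: labeled T3 is undetectable in their medium, while the sonicated tissue has working D2. Retina won't necessarily behave alike, so test broken tissue alongside your aliquots.

Rinse same-age organoids in cold PBS and sonicate them on ice in 0.1 M PBS, 1 mM EDTA and 0.25 M sucrose. Clean up outer-ring-labeled tracer on LH-20 that morning. Use 0.5 µM T4 plus 10 nM unlabeled T3, and begin by trying 100,000 cpm, 20 mM dithiothreitol and 50–100 µg protein in 200 µL. Incubate for 1–3 hours at 37°C, with blanks lacking tissue. Try two volumes of cold methanol to stop, then spin and dilute with 20 mM ammonium acetate for HPLC.

Look for linear formation, under 20% substrate use, and similar counts in T3 and iodide. Multiply twice the blank-corrected T3 fraction by total pmol T4, then divide by mg protein and hours.

Take your yes or no from the sonicate, and describe it as enzyme capacity.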